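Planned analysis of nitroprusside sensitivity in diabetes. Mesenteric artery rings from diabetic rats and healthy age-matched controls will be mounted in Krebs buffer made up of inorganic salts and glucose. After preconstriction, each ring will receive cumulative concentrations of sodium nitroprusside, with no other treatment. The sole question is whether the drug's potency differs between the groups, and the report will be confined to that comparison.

The essential step is to fit a full concentration-response curve for each ring and compare pEC50 between the groups, with the rat as the experimental unit. The planned buffer is suitable for this.

Its lack of EDTA would matter if we were using L-cysteine to identify nitroxyl (HNO). In chelator-free Krebs, cysteine fails to inhibit the HNO donor Angeli's salt in healthy rat mesenteric arteries while still inhibiting it in diabetic ones, which can look like a change of mediator. Such a design calls for EDTA throughout. Our rings, however, receive no scavenger, and we make no claim about HNO. The loss of nitroprusside potency in diabetes is detectable in EDTA-free Krebs, so the ordinary analysis applies.

1. We will apply the same tissue viability criteria to both groups and summarise their preconstriction, since unequal starting tone can affect relaxation.

2. We will express each response as percentage relaxation, calculated as 100 × (preconstricted tension − tension after the dose) / (preconstricted tension − resting tension).

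3. We will fit a sigmoid curve against log concentration, inspect the fit, and extract the maximum and the pEC50. The latter is the negative base-ten logarithm of the molar concentration giving half of that ring's maximal relaxation.

4. Where an animal supplies several rings, we will average their estimates so that it contributes one value for each measure.

5. We will compare pEC50 by Welch's t-test and give the mean difference with its 95% confidence interval. Ten raised to the power of the healthy-minus-diabetic difference gives the fold increase in EC50 with diabetes.

6. We will present maximal relaxation separately, so that a change in sensitivity can be distinguished from a change in the capacity to relax.

The experiment will proceed in the buffer specified, and a lower pEC50 in the diabetic group will be reported as reduced nitroprusside potency.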